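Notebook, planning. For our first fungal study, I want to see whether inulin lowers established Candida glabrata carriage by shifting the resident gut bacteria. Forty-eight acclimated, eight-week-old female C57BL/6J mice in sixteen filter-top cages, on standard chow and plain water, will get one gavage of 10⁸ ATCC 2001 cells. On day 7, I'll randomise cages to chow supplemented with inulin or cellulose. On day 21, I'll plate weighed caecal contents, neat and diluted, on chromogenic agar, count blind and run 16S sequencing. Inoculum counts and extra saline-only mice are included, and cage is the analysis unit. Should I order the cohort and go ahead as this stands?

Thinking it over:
Sixteen cages gives me eight per diet, and randomising and analysing by cage deals with the mice sharing microbes through coprophagy. That should reveal a large effect on carriage. Counting doesn't worry me much either, since chromogenic agar suppresses most bacteria and the saline mice would expose any resident yeast I might mistake for glabrata. Standard chow already contains fermentable fibre, which could narrow the contrast, but supplementing a normal diet is what I want to test.

What I haven't justified is the word "established". These are healthy adults with an intact microbiota, and nothing in their food or water weakens its colonisation resistance. C. glabrata is not a normal mouse resident, and sustained gut carriage usually depends on antibiotics. Even 10⁸ cells may simply pass through, with counts collapsing over the first several days, although labs differ on whether untreated mice clear the yeast or keep carrying it. I would randomise on day 7 without knowing whether anything remained, then wait another fortnight before looking. If the cellulose mice have cleared the yeast, inulin has nothing to lower. Plating neat cannot rescue that, inoculum counts only prove what went in, and sequencing would give me a diet effect on bacteria with no fungal outcome attached.

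Could I just add antibiotics to the water? That would probably secure carriage, but by removing many of the bacteria through which inulin is supposed to act. A short course followed by recovery might work, though it asks about a disturbed community and would need its own validation.

I think clearance or patchy, barely detectable carriage is more likely than not, so I won't order the forty-eight yet. I'll first gavage six mice in three cages under the planned conditions, switch them to cellulose chow on day 7, and plate faeces on days 1, 3, 7 and 14 and caecal contents on day 21. The cohort gets ordered only if every cage stays far enough above detection to show a tenfold drop. Otherwise, the colonisation model needs redesigning first.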